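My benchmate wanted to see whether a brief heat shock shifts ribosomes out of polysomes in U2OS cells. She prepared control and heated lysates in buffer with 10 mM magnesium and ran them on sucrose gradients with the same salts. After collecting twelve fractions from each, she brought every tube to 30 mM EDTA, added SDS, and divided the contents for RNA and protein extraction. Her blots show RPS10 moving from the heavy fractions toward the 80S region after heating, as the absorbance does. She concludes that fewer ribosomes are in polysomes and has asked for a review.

Her reading is sound, and RPS10 is an appropriate marker for this experiment.

The point worth checking was when the EDTA went in. If human lysate receives 30 mM EDTA before separation, the loss of magnesium loosens the rRNA and appears to remove nearly all RPS10 from the small subunit. The protein then stays at the top of the gradient, and the subunits must be located through their rRNA. Here, however, the ribosomes sedimented in magnesium and met EDTA only in the collection tubes. Anything released at that stage remains in the same tube as the particle that carried it there. Because she extracted total protein from each fraction, the bands still record where the small subunits traveled.

She can finish the analysis as she normally would.

1. Align the lanes with each absorbance trace, allowing for the tubing volume between detector and collector, and label the 40S, 60S, 80S and polysome regions.
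2. Measure the RPS10 bands across all twelve fractions on an unsaturated exposure, and subtract the background.
3. Divide each value by the proportion of that fraction loaded, so that differences in loading do not distort the distribution.
4. For each gradient, sum the corrected signal in the polysome fractions and divide it by the sum over all fractions. This estimates the share of small subunits in polysomes.
5. Compare that share between heated and control cells across independent cultures, and present it beside the traces.

She has no need to change antibodies or to map 18S rRNA before believing these blots. Her methods paragraph should simply keep the order of additions clear. The movement of RPS10 toward the 80S region, together with the matching change in absorbance, supports her conclusion that heat shock left fewer ribosomes in polysomes.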